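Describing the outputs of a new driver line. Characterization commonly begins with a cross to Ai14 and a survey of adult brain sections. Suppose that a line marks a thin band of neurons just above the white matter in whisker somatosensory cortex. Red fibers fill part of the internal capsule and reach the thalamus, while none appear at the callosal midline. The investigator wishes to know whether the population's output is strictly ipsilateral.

The survey cannot settle this. A reporter may display a dense pathway while entirely missing thin, dispersed axons, so the internal capsule is no sensitivity control for the callosum. Bilateral labeling also disguises incoming branches as local ones.

The appropriate test is strong Cre-dependent viral labeling of one hemisphere. A starting dose is 200 nL of AAV2-CAG-Flex-ArchT-GFP, followed by three to four weeks of expression. Sample several cortical areas, include large injections, and judge each negative against its injection size. Green cell bodies must express tdTomato and remain within the chosen layer and hemisphere.

Examine serial sections of both the tract and its destination, starting opposite the injection. Terminal branches sometimes appear where no crossing fiber can be found.

Report negative findings as "not detected," specifying the label, areas and injection sizes. Single-axon reconstruction after biotinylated dextran amine labeling can strengthen them. The evidence for missed pathways is narrow, and some reporter negatives prove correct, so each line needs its own test.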